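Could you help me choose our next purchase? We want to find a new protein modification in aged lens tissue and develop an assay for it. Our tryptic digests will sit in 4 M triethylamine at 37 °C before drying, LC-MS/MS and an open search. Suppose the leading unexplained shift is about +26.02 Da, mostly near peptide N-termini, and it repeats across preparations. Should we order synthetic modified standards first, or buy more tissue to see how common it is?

Hold both purchases. Molar triethylamine, even when new or distilled, carries trace acetaldehyde that adds 26.016 Da at peptide N-terminal ends. More tissue would reproduce that artifact, and a matching standard wouldn't establish its origin.

Split one digest between triethylamine and a non-amine base at the same pH. Search both for +26.016 Da on N-termini and lysines. If it appears in both, look for another aldehyde source before claiming anything biological. If it appears only with triethylamine, drop the candidate and look for your modification in the digest prepared with the non-amine base.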